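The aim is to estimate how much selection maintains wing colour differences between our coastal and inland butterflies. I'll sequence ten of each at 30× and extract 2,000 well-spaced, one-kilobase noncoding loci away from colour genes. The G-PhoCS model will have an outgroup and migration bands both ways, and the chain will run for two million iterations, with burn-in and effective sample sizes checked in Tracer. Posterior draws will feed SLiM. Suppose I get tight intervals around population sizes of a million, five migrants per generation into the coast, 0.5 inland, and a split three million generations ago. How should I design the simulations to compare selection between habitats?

Five migrants into a population of a million is a migration rate of only five per million, and the inland rate is a tenth of that. At balance, the frequency of the wrong colour allele is roughly migration divided by selection. If both habitats are equally pure, SLiM will therefore return about ten times stronger selection on the coast. My comparison would essentially be the migration asymmetry handed back to me.

So how well do I know that asymmetry? With this much exchange over three million generations, neutral differentiation should be only a few percent, and many combinations of direction and split time could fit almost equally well. Coverage of 30× makes genotyping error an unlikely problem, and spacing handles linkage between loci. But one chain could settle on one combination and still show tight intervals and good effective sample sizes. I can't tell whether that has happened from Tracer alone.

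My neutral loci also keep a different clock from the colour genes. They average gene flow over millions of generations, whereas an allele under one percent selection reflects the last few hundred. Long isolation followed by recent contact could leave present migration far above my estimate, or reverse its direction. Keeping away from colour genes avoids their local barrier to gene flow, but does nothing about this mismatch, which I suspect is the larger uncertainty.

Before building on the posterior, I'll run several independent chains from dispersed starts, including reversed migration, and drop the directional claim if they disagree. Then I'll fit separate habitat coefficients in SLiM to the observed colour frequencies, using joint posterior draws but letting recent migration range over equal, reversed and much higher rates. I'll report selection relative to migration for each habitat, and call it stronger in one only for the range of migration where that ordering holds.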